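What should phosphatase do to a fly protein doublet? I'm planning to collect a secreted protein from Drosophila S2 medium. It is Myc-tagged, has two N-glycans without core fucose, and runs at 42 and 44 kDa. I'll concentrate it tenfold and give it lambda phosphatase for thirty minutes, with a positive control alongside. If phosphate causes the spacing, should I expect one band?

Possibly, but you're looking for the loss of a small group from a molecule that keeps its large ones. Those may blur the change in migration, or help the folded protein keep the enzyme out. Your two glycans could thus leave the doublet standing and persuade you that phosphate is irrelevant. The control would show only that the enzyme works.

Limited evidence from a Golgi protein shows that a doublet can survive phosphatase and PNGase F separately, yet collapse with the combination. For your fly protein that's a suspicion, so check it on deglycosylated material.

Denature the concentrate, add nonionic detergent to counter the SDS, and divide it into mock, each enzyme alone, and PNGase F followed by phosphatase. Keep the buffers and timings equal. If accessible phosphate makes the gap, you should get two lowered bands with PNGase F and one stronger band with both enzymes.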